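A rule fitted to one kind of object treats everything as that kind. Dual-energy CT software, for example, adjusts for patient size using iodine's X-ray behaviour. Calcium needs less adjustment, receives iodine's anyway, and is mismeasured. Its proper calibration has to come from known calcium samples scanned under matching conditions.

**Exercise**

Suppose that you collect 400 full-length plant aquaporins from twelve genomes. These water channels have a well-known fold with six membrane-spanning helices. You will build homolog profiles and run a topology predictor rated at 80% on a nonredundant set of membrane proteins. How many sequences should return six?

**Solution**

Multiplying to get 320 transfers a rate between unlike populations, and so assumes that the family is as varied as the test set. The benchmark corresponds to iodine, and aquaporins to calcium. Similar sequences probably succeed or fail together, so the total could be much higher or lower, and a shortfall might be mistaken for structural diversity.

Among G protein-coupled receptors, similarly rated tools can give the expected count only half the time, though laboratories disagree. For aquaporins, this remains a suspicion.

The rating, profiles and familiar fold cannot supply the answer. Run several different predictors on well-characterized aquaporins from each large subfamily, with your own settings, which should reveal any recurring miscount. Base your expectation on that, and report curated counts or a consensus constrained by experimental structures.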